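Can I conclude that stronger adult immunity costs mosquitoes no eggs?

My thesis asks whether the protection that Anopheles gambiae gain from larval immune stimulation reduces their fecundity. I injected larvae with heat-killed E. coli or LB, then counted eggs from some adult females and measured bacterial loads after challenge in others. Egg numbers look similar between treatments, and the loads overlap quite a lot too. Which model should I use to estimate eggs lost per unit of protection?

You can't estimate that cost yet, because your females show no clear protection. You would be dividing by something near zero. Injected dead E. coli can leave adults much like LB controls, probably because the stimulus must remain through metamorphosis.

Repeat with live, tetracycline-sensitive laboratory E. coli, giving early fourth instars about 34,000 colony-forming units in 69 nL. Keep your existing groups, and add untreated larvae and larvae given 1 µm carboxylate-modified microspheres (0.2% solids in PBS). Challenge a subset on adult day five with resistant E. coli and plate on tetracycline a day later. Look for loads below half those of controls in the live and bead groups.

Then model egg counts by treatment, blocking by trial, over at least three trials. Plate unchallenged females without antibiotic too, since lingering infection could itself affect laying. Egg loss in the bead group would suggest a cost that needs no infection.

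The persistence explanation isn't settled, so confirm the pattern in your colony, and describe any benefit only as E. coli clearance.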